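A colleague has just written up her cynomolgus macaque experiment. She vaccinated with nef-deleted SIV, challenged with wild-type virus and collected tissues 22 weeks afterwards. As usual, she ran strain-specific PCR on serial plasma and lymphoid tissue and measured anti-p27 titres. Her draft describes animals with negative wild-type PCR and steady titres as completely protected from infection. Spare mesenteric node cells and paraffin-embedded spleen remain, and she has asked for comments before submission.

An infection that has been suppressed can leave protein and T cell memory behind after its nucleic acid becomes undetectable. It need not boost antibodies either, so the draft may overstate protection.

She should use Nef to distinguish challenge virus from vaccine. After confirming that the vaccine's deletion is intact, she should stimulate the node cells with overlapping Nef peptides exclusive to the challenge strain and measure cytokine-positive CD4 and CD8 cells, minus the medium-only background. She should also have spleen stained for wild-type Nef and scored blind against uninfected, vaccine-only and challenge-only sections. Each apparently protected animal needs both tests.

Any with a reproducible signal should be reported as having probable controlled or cleared infection, apart from both viraemic and wholly negative animals. That label does not imply continuing replication. For those negative on every valid assay, "no evidence of infection" should replace "completely protected", while equivocal animals remain indeterminate.

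The error rates of these tests are unknown, so she should include pre-challenge cells and, ideally, cells from unchallenged vaccinees.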